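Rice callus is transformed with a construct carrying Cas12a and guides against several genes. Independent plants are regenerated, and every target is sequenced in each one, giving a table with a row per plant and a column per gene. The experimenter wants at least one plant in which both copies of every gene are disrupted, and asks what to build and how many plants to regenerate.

Let f be the fraction of lines biallelic everywhere. All n independent lines fail with probability (1-f)^n, so 95% success requires n ≥ ln(0.05)/ln(1-f).

One surviving allele disqualifies a plant, so high f demands near-complete editing at every site. Cas12a's self-processing does not ensure this, and strongly expressed arrays with only terminal ribozymes can fall well short. Therefore, flank every crRNA with hammerhead and HDV ribozymes and give the guides their own Pol II cassette. Both are needed.

That requirement is empirical and labs' results vary, so measure f in at least 30 lines per design.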